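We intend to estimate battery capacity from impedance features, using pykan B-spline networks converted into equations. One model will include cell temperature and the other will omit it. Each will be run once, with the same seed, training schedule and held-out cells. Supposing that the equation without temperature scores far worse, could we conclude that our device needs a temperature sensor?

Between the input you change and the score you read lies a step that rebuilds the model from a menu of parts. When several parts fit almost equally well, trivial numerical variation may alter the selection, creating a gap unrelated to your intervention.

For you, that step replaces splines with elementary functions. In optical spectroscopy, it can return good or useless equations from identical runs whose network scores agree to six decimals, probably by amplifying floating-point error. I would suspect the same with impedance, though it needs checking. One unlucky conversion would exaggerate temperature's value and commit you to a needless sensor.

So that result alone would not justify the conclusion, because sharing a seed does not hold conversion constant. Run about ten seeds per model. Repeat at least three about six times, including the worst and your favourite, with some repeats in fresh processes, and confirm that the networks reproduce.

Save all equations. On validation cells, record network accuracy, equation accuracy and fidelity, which is R² between equation and network with the latter as reference. A good network with a low-fidelity equation points to failed copying. Credit temperature only if the networks and their faithful equations both do worse without it, by more than the spread within and between seeds.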